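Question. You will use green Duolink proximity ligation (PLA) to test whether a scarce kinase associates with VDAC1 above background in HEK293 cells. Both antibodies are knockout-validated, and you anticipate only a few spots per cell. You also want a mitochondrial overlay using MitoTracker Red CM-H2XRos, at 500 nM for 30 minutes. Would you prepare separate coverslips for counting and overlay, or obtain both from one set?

Model answer. Off-target antibody binding is the customary concern, but validation against knockouts has dealt with it.

The weak point of a single set is that a faint signal must survive a procedure performed for an unrelated purpose. Reagents sharing a specimen cannot be assumed to act independently, and a signal near the detection limit has little to spare.

The overlay stain is the added procedure here. Losing some of an already small number of spots could leave the sample indistinguishable from its controls, and a real association would be dismissed.

Separate coverslips are better, because loading this MitoTracker before fixation can reduce the PLA spots detected. The evidence is modest and the mechanism unexplained. Seed both sets together and withhold dye from the counting set, including primary-omission and kinase-knockout controls. Carry all coverslips through the same assay, set one threshold using those controls, and count through whole cells. Use the stained set for single-plane localization and any measurement of mitochondrial content. Expect its spots to be sparser, and decide whether the signal exceeds background from the dye-free cells alone.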